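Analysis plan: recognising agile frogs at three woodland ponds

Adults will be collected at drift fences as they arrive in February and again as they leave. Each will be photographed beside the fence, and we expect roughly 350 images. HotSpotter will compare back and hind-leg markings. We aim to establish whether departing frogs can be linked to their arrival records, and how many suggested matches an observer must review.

**Image standard.** All frogs will be photographed underwater while held in one pose, because this largely determines what the software can match. On dried animals, muscles and skin texture create misleading shadows even in shade. Immersion suppresses these and the gloss, while holding reveals leg markings that sitting would hide and swimming would displace.

**Acquisition.**

1. Each frog will be washed in a separate bucket.
2. A plain basin will hold just enough clean, amphibian-safe water to cover it. Dirty or bubbly water will be replaced.
3. A handler will take the ankles and briefly immerse the frog, back upwards. The legs will be guided gently rearwards, without rotation or full extension, and the shins left visible.
4. The photographer will frame the whole animal perpendicular to its back once the surface is still, using an umbrella and no flash.

**Preparation.** We will retain the best image per capture. Because frogs can lighten or darken between visits, we will apply the clearest of three preset exposure curves. Selections will share one orientation and cover the body and legs, even where this includes fingertips.

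**Evaluation.** Recaptures verified independently of the software ranking will be queried against the full database, with one true match each. The false rejection rate at rank k equals the number of true matches ranked worse than k divided by the number of true pairs queried. Its values at ranks 1, 10 and 20 will set the review depth. We will inspect failures for matches on shadows or background, and include queries without a partner to measure false acceptance by observers.

**Exceptions and scope.** Fragile frogs will be photographed unrestrained in water, with at least ten candidates reviewed. We expect this mainly to reduce first-rank success. Existing support is narrow and comes from indoor photography, so our evaluation will serve as the outdoor check. Matching between years will need separate validation.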